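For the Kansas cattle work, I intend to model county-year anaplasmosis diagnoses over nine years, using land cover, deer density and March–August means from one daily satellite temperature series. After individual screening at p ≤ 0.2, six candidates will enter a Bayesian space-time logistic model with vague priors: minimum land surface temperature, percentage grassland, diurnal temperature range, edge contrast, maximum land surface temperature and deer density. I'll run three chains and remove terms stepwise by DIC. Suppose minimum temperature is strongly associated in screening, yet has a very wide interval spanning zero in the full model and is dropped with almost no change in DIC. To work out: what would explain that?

Let's write the three temperature terms next to each other. Each day's range is that day's maximum minus its minimum. Averaging preserves subtraction, so with one series and the same March–August days, mean range equals mean maximum minus mean minimum. We have entered three variables that contain only two independent pieces of information.

Now we can add any amount to the minimum's coefficient, add the same to the range's and subtract it from the maximum's, and every prediction stays the same. The data cannot choose among those combinations, and standardizing only rescales the relationship. With vague priors, the posterior stretches along a long ridge, giving very wide intervals for all three terms. Screening misses this because each enters alone. When we drop minimum temperature, maximum and range reconstruct it, so the fit and effective number of parameters barely move, and neither does DIC.

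Could cloud gaps break the identity? If daytime and night-time means use different days, it becomes approximate, but probably remains close enough to cause the same trouble. We might also suspect that the spatial random effects absorb a smooth temperature gradient. That can weaken a screening association, but we don't need it to explain this pattern, and it can only be assessed once the redundancy is gone.

The explanation is therefore exact or nearly exact collinearity built into the predictors, and dropping minimum temperature is no evidence that it is unimportant. Which of the three goes first may come down to Monte Carlo noise. We can confirm this by regressing range on maximum and minimum, expecting an R² of essentially one. Then we should choose at most two on biological grounds before selection, such as minimum and range, and refit. The minimum's coefficient would then describe warming both days and nights with the range held fixed.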